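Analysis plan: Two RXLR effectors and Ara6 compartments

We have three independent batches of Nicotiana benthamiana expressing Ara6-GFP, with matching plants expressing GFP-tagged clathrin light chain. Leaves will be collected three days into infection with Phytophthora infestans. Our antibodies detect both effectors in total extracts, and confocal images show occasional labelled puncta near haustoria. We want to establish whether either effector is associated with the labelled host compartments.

The primary anti-GFP capture will use the 30,000 × g pellet of a detergent-free, debris-cleared homogenate. The remaining supernatant will be pelleted at 100,000 × g for a secondary capture, also without detergent.

Although free coated vesicles are small enough to suggest the faster spin, that pellet tends to yield little bait-associated effector. Plants uncoat their vesicles gradually, so clathrin probably retrieves larger endosomal compartments that sediment earlier. A strong effector band in the crude fast pellet will not change our choice, because it may come from unrelated vesicles, including the pathogen's.

For each effector and bait, we will report eluted effector from equal tissue masses and the ratio of eluted effector to eluted bait. These values will confirm or overturn the fraction choice. Its support is limited, and we assume no particular fold difference.

A positive call requires that capture exclude a secreted protein that remains extracellular, along with chloroplast, Golgi and endoplasmic reticulum markers. Cytoplasmically expressed effector must also fail to bind the baits while still binding a known partner.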